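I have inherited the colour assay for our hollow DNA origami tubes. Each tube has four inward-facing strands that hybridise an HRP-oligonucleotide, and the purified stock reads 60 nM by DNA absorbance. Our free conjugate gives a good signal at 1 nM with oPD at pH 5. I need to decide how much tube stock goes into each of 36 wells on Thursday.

I can't simply copy 1 nM. Absorbance counts empty tubes, and confinement might slow HRP. Per mole, tubes can be about fivefold less active with oPD at pH 5, and worse with TMB. Yet well-loaded closed cages can raise turnover roughly tenfold with ABTS at pH 7.5. Results are mixed for untested reasons, so I'll check ours.

I'll pilot 0.1–40 nM tubes against 1 nM conjugate plus non-capturing origami, in Thursday's buffer and substrate. Dividing the tubes' blank-corrected initial slope per nM by the conjugate's gives r. Each well then needs 1 nM divided by r.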